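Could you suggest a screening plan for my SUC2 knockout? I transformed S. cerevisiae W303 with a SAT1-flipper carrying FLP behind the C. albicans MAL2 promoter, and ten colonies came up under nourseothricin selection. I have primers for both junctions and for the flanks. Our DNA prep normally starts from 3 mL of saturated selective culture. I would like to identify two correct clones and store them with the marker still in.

Start your DNA prep from cells scraped off selective plates. Even correct clones with this cassette grow poorly in liquid containing nourseothricin, so your usual cultures could make them look like false positives. Dropping the drug invites marker loss, because this promoter allows some FLP expression on glucose.

1. Restreak all ten, plus untransformed W303, on YPD agar with 10 or 75 µg/mL nourseothricin. Continue with a dose that suppresses the parent and gives healthy transformant colonies after two to three days at 28–30 °C.
2. Rub a colony of each over a 2 × 2 cm square of fresh selective agar, and incubate for about one to two days.
3. Put part of each patch in water for extraction, and freeze the rest in 15% glycerol at −80 °C. Grow additional squares if your prep needs a larger pellet.
4. Test both junctions, then use your flanking pair to look for the shorter band left by excision, since mixed populations also give correct junctions.
5. Keep two verified clones, and always recover them on selective plates.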